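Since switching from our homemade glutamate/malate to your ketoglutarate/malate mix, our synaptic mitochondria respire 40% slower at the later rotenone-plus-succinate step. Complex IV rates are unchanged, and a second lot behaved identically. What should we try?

Go back to 10 mM glutamate and 2 mM malate for this measurement, and study ketoglutarate in separate runs. The likeliest cause is oxaloacetate, which forms from malate and strongly inhibits complex II. Glutamate removes it by transamination, whereas ketoglutarate pushes that reaction the wrong way. Rotenone limits production from malate but does not stop transamination, so the earlier substrates still matter. Unchanged complex IV rates and a matching second lot both fit a formulation effect.

Also compare the final malate concentration with your old recipe. Malate itself restrains succinate respiration, noticeably so at 2 mM and above, through competition for transport and product inhibition.

To check the cause, use one preparation to compare your old mix, ours, ours with 10 mM glutamate from the start, and rotenone plus 10 mM succinate with no earlier substrates. Keep ADP and timing the same, and allow several minutes for a plateau. Rescue by glutamate points to oxaloacetate, but may be incomplete while ketoglutarate remains. If it fails, make up ketoglutarate with 0.5 mM malate, or try 20 mM succinate. Recovery would implicate malate or competition for uptake. Check that the medium's pH is unchanged after the additions too.

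If you are partway through a study, stay with your homemade glutamate/malate, and do not pool rates from the two mixes. The suppression can differ between groups and hide a real difference, so do not correct for it with a fixed factor. Repeat any group comparisons made with our mix using glutamate/malate before concluding that complex II-linked capacity is similar.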